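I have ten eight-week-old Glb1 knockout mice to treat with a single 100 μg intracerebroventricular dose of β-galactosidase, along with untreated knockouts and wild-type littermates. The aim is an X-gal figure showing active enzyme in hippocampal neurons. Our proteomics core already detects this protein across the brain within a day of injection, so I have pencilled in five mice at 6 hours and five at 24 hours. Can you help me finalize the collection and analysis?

Move your main collection to 48 hours after injection. During the first day, staining is mainly perivascular, so both of your proposed groups could give false negatives. Proteomics detects enzyme wherever it lies in the sample and does not measure accumulation inside neurons. The lag may reflect slow transport through tissue, but its cause is unconfirmed.

1. Assign six mice to 48 hours, the earliest time at which there is support for expecting stained hippocampal neurons.

2. Collect the other four at 72 to 96 hours. This window is an extrapolation that protects you if arrival is slower. First-day animals are worthwhile only if you also need to describe the route or onset.

3. Check what the wait will cost. Internalized activity falls as 2^(−t/H), with t the elapsed time and H the intracellular half-life. Taking H as about nine days, you would retain around 86% after two days and 73% after four. That half-life comes from fibroblasts, so treat it as a guide.

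4. At collection, prepare one hemisphere for X-gal and freeze tissue from the other. Stain your controls in the same run. Wild types show which neuronal pattern to look for, and untreated knockouts define background.

5. Give the neuronal layers, including CA3, one score and the vessels another, so that vascular color does not pass for neuronal delivery.

6. If vessels are positive and neurons are negative, schedule a later collection before changing the dose or deciding that uptake failed.

7. Blot the frozen tissue beside the injected material. Lysosomal cleavage shortens the precursor by about 20 kDa, so mostly mature enzyme supports lysosomal arrival. You still need the sections to identify the cells.

This schedule has a narrow, qualitative basis. Neither the peak nor the duration of staining is established, and a more sensitive assay might detect uptake earlier. If you change enzyme, species or route, begin with a pilot covering several days.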